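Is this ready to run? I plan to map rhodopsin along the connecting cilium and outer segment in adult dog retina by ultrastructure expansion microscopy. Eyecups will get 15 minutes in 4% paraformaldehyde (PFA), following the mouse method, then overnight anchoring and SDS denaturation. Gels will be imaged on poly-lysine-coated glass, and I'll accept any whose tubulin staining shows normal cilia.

Best answer: Drift during imaging is the usual concern, but your coated glass should hold the gels still.

Look instead at the acceptance test, which inspects something tougher than the thing you want to map. A durable landmark can pass after a preparation too mild to preserve its surroundings, so it cannot vouch for them.

In dog, the cilium looks normal after that short fix, while outer segments are severely damaged, probably through poor stabilization of their membranes. You would approve the gels and map rhodopsin onto distorted shapes.

Make two changes before starting. First, fix the eyecups for 3 hours in 4% PFA, then for 24 hours in 2% PFA, keeping denaturation at 95°C for 90 minutes. Outer segments survive better, and neither expansion nor ciliary protein localization detectably suffers. Second, judge preservation from rhodopsin and cone arrestin, with an unexpanded section alongside, and reject gels with broken or ballooned outer segments.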